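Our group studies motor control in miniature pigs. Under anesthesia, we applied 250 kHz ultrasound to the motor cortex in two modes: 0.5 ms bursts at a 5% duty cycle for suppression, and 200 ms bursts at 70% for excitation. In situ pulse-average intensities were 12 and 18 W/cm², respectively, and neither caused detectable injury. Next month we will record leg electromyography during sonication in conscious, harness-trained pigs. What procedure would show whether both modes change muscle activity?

Begin by establishing what each conscious pig tolerates, since an intensity that spares tissue can still provoke head shaking or sudden movement. Awake sheep often need about a third of their anesthetized setting. That guide rests on sparse evidence and may not transfer to pigs, so check it directly.

Test the modes separately, using about ten seconds of suppressive pulsing or five excitatory bursts. Whenever a pig reacts, reduce the output and try again until it remains calm. Working upward from a low output is a gentler option, though unvalidated. Log both final doses as free-water intensity times skull intensity transmission, using a transmission value measured for your pigs.

Next, randomize on-target, no-ultrasound and off-target sessions, matching the off-target dose to the individual. Record both sides during steady activity and screen the video for unrelated movement. For suppression, calculate percentage change from baseline in rectified amplitude every 30 seconds, and look for a contralateral fall that recovers and is missing from controls. For excitation, treat an obvious jerk as possible disturbance before crediting it to cortical activation.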